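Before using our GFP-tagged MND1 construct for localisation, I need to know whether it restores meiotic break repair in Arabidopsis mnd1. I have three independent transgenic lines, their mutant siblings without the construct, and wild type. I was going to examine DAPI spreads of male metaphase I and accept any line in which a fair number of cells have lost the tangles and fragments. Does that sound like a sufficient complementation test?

Score anaphase II in every line that looks improved before you accept it. Sister chromatids have separated by that stage, whereas at metaphase II they are still held together.

An improved first division can mislead. When dmc1 is added to mnd1, a large minority of male meiocytes seem to have undamaged univalents, but virtually all second-division cells contain fragments. It isn't established that a partly functional transgene does the same, so compare the proportion of fragmented cells at metaphase I to anaphase I with that at anaphase II in each plant. If it rises clearly, your proposed test gives the construct too much credit.

Process wild type and the construct-free siblings alongside. The siblings' fragments confirm that breaks form in this background. Look for chromatid links as well as loose pieces, and use seed set as supporting evidence.

Discard any line whose first division is as bad as that of mnd1. Take forward those with five normal bivalents and an anaphase II as clean as wild type.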